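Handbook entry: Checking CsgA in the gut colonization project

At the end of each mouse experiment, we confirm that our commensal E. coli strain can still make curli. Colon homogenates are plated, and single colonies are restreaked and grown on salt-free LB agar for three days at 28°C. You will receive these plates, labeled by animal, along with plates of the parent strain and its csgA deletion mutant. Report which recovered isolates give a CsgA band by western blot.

Use the standard preparation with one formic acid treatment. Three rounds of acid, freezing and lyophilization are intended for curli within gut tissue, where a single exposure can leave fibers stranded in the well. These samples are restreaked bacteria and contain no colon material, so the extra days are unnecessary.

1. Scrape each culture into PBS and mix thoroughly. Curli producers clump, and an uneven suspension makes density readings unreliable.
2. Pellet two portions per strain, each equivalent to 1 mL at an OD600 of 1. Matching the input makes lanes comparable. Include the parent and mutant to confirm detection and antibody specificity.
3. In the fume hood, resuspend one portion in 100 µL of 90% formic acid and leave it on ice for 10 minutes. Assembled curli withstands SDS, so it needs acid to release its subunits. Leave the other portion untreated to reveal any CsgA that was already soluble.
4. Dry the treated portion completely in an acid-rated vacuum concentrator or, after freezing, an acid-rated lyophilizer. Leftover acid turns the loading dye yellow and distorts migration.
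5. Dissolve both portions in equal volumes of 1× SDS sample buffer, spin briefly, and load promptly. This removes debris and limits the time available for reaggregation.
6. Separate on a 12% gel, transfer, and probe with anti-CsgA. Leaving the stacking gel attached costs little and displays any retained polymer.
7. Read the controls first. The treated parent should give a band at about 15–17 kDa that the mutant lacks. Because these controls were grown and prepared just like the isolates, they are a fair test of the preparation.
8. Record an isolate as curli-positive when acid produces or strengthens that band. If the controls work and the isolate's lane is blank, record no detectable CsgA under these growth conditions.

The result describes production on agar. It does not establish what the bacteria made inside the mouse.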